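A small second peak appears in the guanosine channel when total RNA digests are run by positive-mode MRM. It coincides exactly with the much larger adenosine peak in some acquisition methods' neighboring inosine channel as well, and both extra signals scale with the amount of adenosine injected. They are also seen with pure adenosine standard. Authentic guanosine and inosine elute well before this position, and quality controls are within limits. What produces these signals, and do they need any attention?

Both signals come from adenosine, and they are harmless in your separation.

The inosine signal (m/z 269 to 137) is the natural M+1 isotopologue of adenosine (268 to 136), with a carbon-13 or nitrogen-15 in the base. The guanosine signal (284 to 152) is most likely adenosine gaining an oxygen in the electrospray source. Exact coelution supports this, since an oxidized impurity already in the vial would normally have its own retention time.

Keep the integration windows tight around authentic guanosine and inosine so the software cannot choose the wrong peak, especially for trace inosine. Note both artifacts in the method and carry on. They only need revisiting if a column or gradient change brings adenosine close to either analyte.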